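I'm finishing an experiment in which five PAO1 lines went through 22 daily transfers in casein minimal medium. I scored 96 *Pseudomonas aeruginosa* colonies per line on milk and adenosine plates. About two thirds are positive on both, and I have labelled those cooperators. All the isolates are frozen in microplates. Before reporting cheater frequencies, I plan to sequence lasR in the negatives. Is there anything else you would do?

I would examine your double positives first. An rpoS mutant passes both tests, yet cheats by using the aminopeptidase PaAP that other cells secrete. Up to roughly a quarter of a line could be mislabelled, and sequencing only negatives would never reveal it.

1. Replicate fresh colonies of all isolates onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG). Include wild-type, lasR and rpoS controls.
2. After 24 hours at 37°C, provisionally add halo formers with absent or marginal growth to your cheater total.
3. Inoculate borderline isolates and several apparent cooperators into liquid NAG at OD600 0.05. After 18 hours, expect wild type above 1 and nulls under 0.1. Partial mutants can pass on agar but lag here.
4. Sequence rpoS, lasR and psdR across all classes.
5. Test representatives of each class on casein for 24 hours, both alone and marked at 1:99 against a psdR-matched cooperator. Cheaters struggle alone but gain in mixture.

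Keep those last checks, since the NAG screen has had little independent validation and its mechanism is unknown.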